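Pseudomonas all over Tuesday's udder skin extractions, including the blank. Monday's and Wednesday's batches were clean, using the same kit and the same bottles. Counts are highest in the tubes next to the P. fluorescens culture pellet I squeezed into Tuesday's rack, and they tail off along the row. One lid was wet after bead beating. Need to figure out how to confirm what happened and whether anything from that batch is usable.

My best bet is that the P. fluorescens tube leaked during bead beating, and lysate spread along the row on lids, gloves or droplets as I opened the tubes. The gradient and wet lid both fit, and clean batches on either side make the reagents unlikely. Pipetting carryover is the runner-up, followed by transfer during PCR setup if I kept the same order.

The quickest check is to compare Tuesday's dominant Pseudomonas sequence with the culture's. An exact ASV match plus the gradient is convincing enough, although short 16S reads can't prove it's the same strain. With shotgun data, I can map to the culture's genome. I'll write down the rack order and which lid was wet now, then run a Pseudomonas qPCR on the original extracts and all three days' blanks in a shuffled layout. If the gradient persists, it's in the extracts. If they're clean, I only need new libraries.

Where there's spare material, I'll re-extract. Otherwise, I can remove the culture's ASVs, including any minor variants from its different 16S copies, and see what depth remains. I shouldn't drop the whole genus, since Pseudomonas can belong on udder skin, or rely on decontam, which isn't designed for transfer between tubes.

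Samples that still meet my usual depth cutoff are probably usable for composition, provided the blank contains little else. Skin taxa in the blank would suggest the samples also mixed with each other, which filtering won't fix. I'll flag the survivors, run the analysis with and without Tuesday, and exclude that batch from claims about Pseudomonas or total load. Swamped samples get dropped or recollected.

Before the next run, I'll clean the rack, beater holder and pipette exteriors with fresh 10% bleach, then water. I'll use O-ring screw caps, keep beads off the threads, avoid overfilling and spin down before opening. Culture pellets get extracted separately, after the skin samples.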